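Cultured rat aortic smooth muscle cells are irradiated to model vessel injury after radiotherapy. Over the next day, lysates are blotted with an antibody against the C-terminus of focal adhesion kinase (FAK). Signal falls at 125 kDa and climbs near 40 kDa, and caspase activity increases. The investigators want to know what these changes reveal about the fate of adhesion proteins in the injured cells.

A band measures the balance of production and removal. Let P be the amount of parent and S the amount of small protein:

dP/dt = a − (c + d)P

dS/dt = b + cP − eS

Here a and b are synthesis rates, c is the cleavage rate constant, and d and e describe other losses. The term b exists because an internal promoter produces FRNK, which matches FAK's C-terminus.

Raising c lowers P and raises S. So does raising b and d with c at zero. The blot therefore cannot establish cleavage, and caspase activity does not show which term supplies S. The terms must be removed experimentally.

1. Establish whether b could contribute by mapping promoters and epitopes, then choose a time with a clear band.
2. Set P to zero with an upstream FAK disruption verified to spare FRNK. Now cP is zero, so any induced band is independently made. This test matters most and precedes cleavage-site mutants, which leave b untouched.
3. Remove the caspase contribution to c with QVD-OPh, confirming inhibition. FRNK persists.
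4. Suppress b with 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide at irradiation. These can also change apoptosis, so the result cannot stand alone.
5. Identify the transcript by RT-PCR. Induction raises FRNK's unique noncoding first exon and a shared region, while a FAK-only region stays level.
6. Remove b selectively by deleting the FRNK-specific noncoding region. An FRNK band disappears with FAK expression preserved.

None of this explains d. E64d protection and LAMP2 colocalization would suggest lysosomal loss, although E64d also inhibits calpains. C-terminal staining reports P + S, so imaging needs a kinase-region antibody too, with paxillin marking adhesions.

Induction varies among cells, and true cleavage occurs, so this system needs its own tests. Until then, report a C-terminal immunoreactive band consistent with induced FRNK, with concurrent FAK loss and caspase activation.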